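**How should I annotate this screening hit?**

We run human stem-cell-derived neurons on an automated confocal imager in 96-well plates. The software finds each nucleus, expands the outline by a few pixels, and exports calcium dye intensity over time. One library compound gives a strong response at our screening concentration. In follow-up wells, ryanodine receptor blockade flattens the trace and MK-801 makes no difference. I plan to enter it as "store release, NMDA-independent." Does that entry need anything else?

**Best answer**

An outline grown from a nucleus reports calcium in the cell body, where ryanodine-sensitive stores are plentiful. It leaves out the dendrites, where NMDA receptors concentrate. Your hit could drive considerable influx and still give those traces, and the agreement between blockers is no protection because they share one blind spot.

Here is how to find out.

1. Lay out vehicle and several concentrations of the hit, each with no blocker, MK-801, store blockade, and both. Include higher concentrations, where somatic MK-801 sensitivity may first appear. Start with 0.5 µM MK-801 and verify that it blocks a glutamate response. For stores, try 200 µM ryanodine plus 2.5 µM bastadin 12, as ryanodine alone sometimes fails.

2. Change what the software measures. Choose a focal plane containing processes, then segment somata, neurites, and all cellular area from baseline images by fixed rules. Export neurites separately, or bright somata will dominate. Check that NMDA gives a signal in every mask.

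3. Subtract background and compute (F − F₀)/F₀ using each mask's own baseline as F₀. Look at about one and five minutes, because block can be clearer on the plateau.

4. Above all, check a negative result by measuring entry directly. Give parallel wells ⁴⁵Ca with the compound for ten minutes, wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Whole-well fluorescence drifts and is too insensitive to settle this.

5. Calculate fractional block = 1 − (hit with blocker − blocker alone)/(hit − vehicle). The controls matter because MK-801 can cut resting uptake by about half and store blockers can raise it. Do not merge counts and fluorescence into source percentages.

Evoked uptake that MK-801 prevents implicates NMDA receptors, perhaps indirectly. If it survives store blockade, it probably does not require release. The evidence for this pattern is narrow and its dendritic location is inferred, which your neurite masks will help test. For now, enter "somatic rise store-dependent, NMDA receptor involvement unresolved."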